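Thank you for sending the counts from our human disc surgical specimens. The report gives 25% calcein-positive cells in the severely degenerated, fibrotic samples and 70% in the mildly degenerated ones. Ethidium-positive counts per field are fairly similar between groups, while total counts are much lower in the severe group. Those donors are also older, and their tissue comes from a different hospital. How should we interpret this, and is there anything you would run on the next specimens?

The severe samples have fewer detectable live cells, but I wouldn't yet conclude that more are dying. Similar ethidium counts mean the difference comes from missing green cells. That could reflect real cell loss, fibrotic matrix excluding calcein AM while admitting ethidium, or slower transport. Age and hospital are also confounded with grade, so report live and dead cells per mm³ alongside percentages.

On the next specimens, I'd add Hoechst and a snap-frozen, heat-killed control, which confirms only ethidium penetration. Many nuclei with neither viability dye would suggest failed loading. Few would support real loss. Thinner slices and longer staining may not fix loading, so stain fresh pieces of each grade with and without Collagenase P pretreatment (1 mg/mL, one hour, 37 °C) and compare green counts. This bovine recipe may need adjusting for human discs. If that is ambiguous, lactate dehydrogenase staining of cryosections avoids the penetration problem, though cells can stay positive for 36 hours after death.

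Please also standardise transport medium, record time from excision to staining, and seek both grades from each hospital, ideally with overlapping ages.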